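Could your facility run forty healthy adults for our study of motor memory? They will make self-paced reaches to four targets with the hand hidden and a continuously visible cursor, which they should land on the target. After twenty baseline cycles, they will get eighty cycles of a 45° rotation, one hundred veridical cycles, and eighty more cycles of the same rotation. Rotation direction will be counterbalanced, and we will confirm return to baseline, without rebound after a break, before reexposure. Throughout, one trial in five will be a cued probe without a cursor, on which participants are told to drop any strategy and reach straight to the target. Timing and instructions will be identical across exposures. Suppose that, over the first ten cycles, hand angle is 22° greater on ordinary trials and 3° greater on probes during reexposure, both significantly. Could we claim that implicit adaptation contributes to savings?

The 22° gain on ordinary trials would show savings, but the claim about implicit adaptation rests entirely on the 3° gain on probes. Leftover adaptation is an unlikely source, given one hundred washout cycles and a confirmed baseline without rebound. Counterbalancing handles fixed directional biases. Steering with the visible cursor could affect ordinary trials, but cannot operate on probes that lack one.

Most of the savings evidently disappears on request, which suggests that participants recall an aiming strategy. Does all of that extra aim vanish when a probe is cued? Only about 14% of the 22° needs to carry over to produce 3°. Ten cycles of four targets contain roughly eight probes, so a single lapse with a full 45° aim raises a person's mean by more than 5°. One additional lapse in about half the participants would supply the whole effect. Even with perfect compliance, reaches are drawn toward recently repeated directions, and the movements preceding each probe lie 22° farther round during reexposure.

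Identical instructions do not cancel these effects, because there is more aiming to carry over the second time. Nor does a sample of forty help, since it estimates a systematic bias more precisely without removing it. There is an opposing influence: adaptation is expressed most strongly near the aimed direction, so greater aiming could make probes at the target underestimate it. The true implicit change could therefore be positive, zero or negative, and the same significant 3° could appear in each case.

Separating these possibilities requires measuring what aiming alone does to the probes. A control group could be instructed to reproduce the early hand angles of each exposure under veridical feedback, with the same probe cues and no rotation to adapt to. Their probe difference would estimate the carryover.

As proposed, the study would support savings but not an implicit contribution. Carryover is not certain to explain the effect, but it is easily large enough to. The study should run with that control added, and the claim should be made only if the probe gain reliably exceeds the control's.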